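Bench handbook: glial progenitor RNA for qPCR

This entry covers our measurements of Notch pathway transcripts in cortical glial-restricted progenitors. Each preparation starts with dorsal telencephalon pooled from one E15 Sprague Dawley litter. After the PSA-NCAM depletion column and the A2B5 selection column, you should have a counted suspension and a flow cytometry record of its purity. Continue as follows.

1. Stain an aliquot for βIII-tubulin. Expect nearly 80% neurons, which are also A2B5+/PSA-NCAM− and would persist through extra columns.
2. Seed onto fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF, because this sustains progenitors while neurons die off.
3. Passage twice over about seven days, discarding floating cells, since neurons attach less firmly.
4. Lyse only once a sister well is βIII-tubulin-negative, as this procedure has had little independent validation.
5. Label the RNA "culture-expanded", because the week of growth may alter expression.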